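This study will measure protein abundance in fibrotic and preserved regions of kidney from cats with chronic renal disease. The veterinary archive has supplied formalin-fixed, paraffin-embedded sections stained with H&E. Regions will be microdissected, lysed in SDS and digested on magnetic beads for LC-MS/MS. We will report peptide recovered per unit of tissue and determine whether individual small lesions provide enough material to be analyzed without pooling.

A hasty result could declare small lesions inadequate when the preparation had wasted their protein. Treating H&E lysate with DTT and iodoacetamide can cut peptide recovery by as much as 80%, possibly through interference from eosin. Subsequent washing cannot be trusted to reverse this. We will therefore perform SP3 clean-up before either reagent is added.

**Preparation.** Tissue will be extracted and de-crosslinked in 2% SDS and 300 mM Tris at pH 8. Cleared lysates will receive 200 µg of beads, or ten times the protein mass for bulk sections, and will be shaken for 10 minutes with 2.5 volumes of acetonitrile. After magnetic separation, the beads will be washed twice with 70% ethanol and once with acetonitrile.

The washed proteins, in 80 µL of 50 mM ammonium bicarbonate, will then be reduced (10 mM DTT, 45 minutes, 50 °C), cooled and alkylated (20 mM iodoacetamide, 45 minutes, 22 °C, in darkness). Trypsin will be added at 1:50 enzyme to protein overnight at 37 °C, and again for four hours. To eliminate remaining SDS, digests will be brought first to 1% formic acid and then to 95% acetonitrile, bound for 10 minutes, washed with acetonitrile and eluted in 2% DMSO.

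**Verification.** Evidence for this order is confined to human brain, so its benefit in feline kidney needs checking. Before any lesions are used, adjacent stained and unstained sections from several cats will undergo each order. We will calculate R = stained yield / unstained yield from fluorometric peptide measurements on equal tissue amounts. R should be close to one when clean-up comes first. We will also compare missed cleavages and require clustering by animal rather than stain. Identification counts at equal loading can conceal the loss and will not determine acceptance.

**Decision.** Pooling will be considered only after yields from the verified preparation are known.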